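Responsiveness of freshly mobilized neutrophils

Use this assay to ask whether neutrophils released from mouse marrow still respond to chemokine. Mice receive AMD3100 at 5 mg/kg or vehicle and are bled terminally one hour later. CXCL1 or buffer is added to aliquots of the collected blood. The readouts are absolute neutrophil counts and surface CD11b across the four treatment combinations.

1. Dose as written, since CXCL1 only enters tubes. Rapid deaths are a concern when mice receive this AMD3100 dose simultaneously with intravenous CXCL1 at 40 µg/kg.
2. Count untreated blood and compare CD11b between paired aliquots, so each donor supplies its own reference.
3. Reserve staggering for protocols that inject both. There, AMD3100 followed by CXCL1 20 minutes later has been tolerated, raising counts roughly additively to 10 to 14 times baseline. Findings on lethality are sparse and inconsistent across labs, so pilot any such protocol.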